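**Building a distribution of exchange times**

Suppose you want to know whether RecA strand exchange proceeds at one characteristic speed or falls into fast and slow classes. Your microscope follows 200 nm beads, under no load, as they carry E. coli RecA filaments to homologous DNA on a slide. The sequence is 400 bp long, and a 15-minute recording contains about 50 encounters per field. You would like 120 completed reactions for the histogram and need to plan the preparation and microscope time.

The size of the histogram depends chiefly on the ends of the target. An ordinary blunt PCR product reacts in bulk, but gives almost no exchange in this assay at pH 7.5. Single-stranded tails at both ends raise stable tethering to roughly 10–20% of encounters, probably by easing invasion.

1. Design a 400-nucleotide strand with a 5′ surface anchor, fully complementary to the invading strand. Design a 324-nucleotide outgoing strand that covers its middle, leaving 38 nucleotides free on each side.
2. Make all three strands in separate PCRs, with nested primers for the outgoing strand. Use a 5′-phosphorylated primer for each unwanted strand, and remove that strand with lambda exonuclease.
3. Gel-purify the strands, anneal the anchored and outgoing strands, and gel-purify the hybrid before immobilizing it. Bare anchor strands could contaminate the histogram with simple annealing events.
4. Attach beads to the invading strand's 5′ end. Preform filaments with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.
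5. Record, wash, and divide surviving tethers by all encounters over 200 ms to obtain the efficiency. Time only those that end with the Brownian motion of a full-duplex standard, usually about two-thirds.
6. Check that omitting RecA, substituting ADP or using heterologous DNA leaves only a few percent stable tethers. Confirm displacement separately by following the release of beads placed on the outgoing strand.
7. Calculate fields = desired products / (encounters per field × efficiency × product fraction). Starting values give 120 / (50 × 0.15 × 0.65), or 25 fields, a little over six hours of recording.

Replace the starting values with your own pilot values, since they have a narrow experimental basis. Report the times as applying to tailed targets, on which exchange may begin through RecA-assisted annealing.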